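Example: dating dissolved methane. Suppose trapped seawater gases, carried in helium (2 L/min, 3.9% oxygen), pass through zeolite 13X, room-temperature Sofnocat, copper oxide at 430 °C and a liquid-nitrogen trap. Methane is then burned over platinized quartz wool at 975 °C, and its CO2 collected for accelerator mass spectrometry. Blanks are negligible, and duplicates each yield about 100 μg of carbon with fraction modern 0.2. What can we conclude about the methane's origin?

The interpretation depends on whether the collected carbon represents the methane. One concern is that the cleanup catalysts burn some methane early, so that it is discarded as CO2. Methane is very unreactive, however. Room-temperature Sofnocat oxidizes CO while leaving it essentially untouched, and copper oxide at 430 °C should consume little during brief contact. Even appreciable loss would mainly reduce yield, because the standard carbon-13 normalization corrects fraction modern for mass-dependent fractionation.

The opposite concern is that other carbon reaches the final furnace. Making fossil methane read 0.2 would require roughly 20 µg of modern carbon in each 100 µg sample. Negligible blanks exclude that much from the line itself. Sample CO2, including that formed from CO and heavier hydrocarbons, freezes out in the liquid-nitrogen trap, while dilute methane passes through. Breakthrough on the required scale is unlikely.

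The methane carbon is therefore predominantly old, but it is not entirely fossil. If radiocarbon-free methane is mixing with a source near fraction modern 1, the proportions are roughly 80% fossil and 20% recent. The same value could also arise from methane made from carbon of intermediate age, since it corresponds to about 12,900 radiocarbon years. That age describes the carbon rather than the time when the methane formed. Distinguishing thermogenic gas from microbial methane made from old carbon would require stable isotopes and the ratio of methane to heavier hydrocarbons.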